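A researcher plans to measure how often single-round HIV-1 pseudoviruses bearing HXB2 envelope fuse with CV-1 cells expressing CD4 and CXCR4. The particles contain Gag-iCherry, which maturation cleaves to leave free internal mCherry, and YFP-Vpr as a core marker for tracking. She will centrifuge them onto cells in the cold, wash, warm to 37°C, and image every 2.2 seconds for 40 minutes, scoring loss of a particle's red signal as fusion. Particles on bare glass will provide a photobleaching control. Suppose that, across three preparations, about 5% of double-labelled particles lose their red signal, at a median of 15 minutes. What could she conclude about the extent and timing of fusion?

If her fusion count turned out wrong despite a clean bleaching control, the cause would have to be something cells do to particles that glass does not. The obvious candidate is endosomal acid dimming mCherry inside unfused virus. However, mCherry has a pKa of roughly 4.5 or below, so near-complete quenching would need the particle's interior to reach about pH 4, beyond the usual endosomal range of 5 to 6.5. YFP is much more acid-sensitive and would disappear first. An acidified particle should therefore stay red and lose yellow, whereas fusion gives an abrupt loss of red from a trackable YFP core. Acid is an unlikely source of her events.

Cells can also carry particles out of focus, shed them or degrade them. The first two remove both colours together, which her core tracking will reveal. Degradation would have to breach the envelope within about 15 minutes while sparing YFP fluorescence, which fits poorly with slower digestion in acidic compartments. A fusion inhibitor such as C34 would confirm that the events depend on Env, and I would expect it to remove nearly all of them.

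She could also miss real events. Immature particles cannot release uncleaved mCherry, and some particles will be lost from tracking or fuse after imaging ends. If roughly a fifth were immature, though, the fraction among mature particles would only move from 5% to about 6%.

She can reasonably conclude that about 5% of cell-bound, double-labelled particles fuse far enough to release their contents within 40 minutes, with half of those events occurring by about 15 minutes after warming. Cold binding gives a common starting point, and 2.2-second sampling is ample for that timing. Both figures are plausible for this system, though they do not establish where fusion occurs or how many cores go on to infect.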